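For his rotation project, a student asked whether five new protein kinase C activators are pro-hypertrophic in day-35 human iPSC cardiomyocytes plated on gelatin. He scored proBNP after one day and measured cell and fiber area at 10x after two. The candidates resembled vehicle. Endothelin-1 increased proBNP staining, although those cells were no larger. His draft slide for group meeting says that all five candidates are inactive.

The slide should say "not detected by imaging" until he has expression data for all five. Activators of this class can lift NPPA or NPPB mRNA to between two and five times baseline and still escape both measurements. His endothelin-1 wells show only that a strong stimulus is visible. Their unchanged size is no fault, since responding cells may stain about a third brighter while losing some detected fiber area.

He should repeat the treatment for 24 hours at nontoxic doses without serum, adding 10 nM bryostatin-1 as an intermediate control, and perform qPCR on both genes. Subtracting the averaged ACTB and 18S Cq gives ΔCq, and induction is 2^−(ΔCq candidate − ΔCq vehicle). Confidence intervals should come from four or five differentiations.

"Inactive" becomes defensible when both controls respond and both upper limits sit under a threshold chosen from vehicle variation. Unclear candidates get retested.

Little is known about how widely lines differ here, so staining bryostatin-1 wells would show what his microscope can catch. Any transcript increase would establish signaling, leaving growth unproven.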